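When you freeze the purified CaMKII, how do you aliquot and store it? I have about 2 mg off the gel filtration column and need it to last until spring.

I'd snap freeze it in single-use aliquots with 10% glycerol and keep it at -80 °C, where it should last until spring. Do this within a day or so of the column, since CaMKII tends to aggregate on standing.

- Pool the peak, leaving out anything in the void. A reasonable storage buffer is 25 mM HEPES or Tris at pH 7.5 to 8, 150 to 250 mM KCl or NaCl, 1 mM TCEP and 10% glycerol. If your column buffer is similar, just add one volume of 50% glycerol made up in buffer to four volumes of protein.
- Aim for about 1 mg/mL. If it's already above 0.5 mg/mL, I wouldn't risk losing it in a concentrator.
- Spin at about 16,000 g for ten minutes at 4 °C, then measure the concentration of the supernatant.
- Dispense 10 to 20 µL into chilled, low-binding tubes. At 1 mg/mL, fifty 20 µL aliquots and ten 100 µL aliquots would cover routine assays and larger experiments.
- Freeze in liquid nitrogen and move the tubes straight into precooled boxes, ideally in two different freezers.

Thaw each tube quickly in your fingers, put it on ice, spin it and use it that day. For activity assays, dilute just before use into buffer with 0.1 to 1 mg/mL BSA, because dilute kinase is easily lost on plastic.

If you can spare a few hours, freeze and thaw one aliquot first and compare its activity with unfrozen material, with and without calcium/calmodulin. Record the conditions so you can repeat the assay in spring. If it turns cloudy or loses much activity, try 20% glycerol and the higher salt concentration.

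For very frequent small assays, you could also keep a few weeks' supply in 50% glycerol at -20 °C, in a freezer without automatic defrost. It stays liquid, though that much glycerol is a nuisance for structural or biophysical work.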